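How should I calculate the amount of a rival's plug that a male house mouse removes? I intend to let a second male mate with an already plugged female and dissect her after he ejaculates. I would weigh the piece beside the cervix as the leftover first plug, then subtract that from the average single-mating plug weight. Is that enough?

Your "leftover" is collected after the second ejaculation. In bank voles, the cervical piece of a split mixed plug contains both males' protein, and intact plugs can too. Perhaps the deposits merge and break unevenly, or perhaps newer protein merely coats the old plug. If mice do likewise, you could underestimate removal.

Feed first males a diet with half its lysine carbon-13 labelled for at least 40 days, verify labelling in single matings, and test both ends of every plug or piece by mass spectrometry. That identifies contributors without giving their masses, so report how often first-male material remains, counting mixed plugs as retention.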